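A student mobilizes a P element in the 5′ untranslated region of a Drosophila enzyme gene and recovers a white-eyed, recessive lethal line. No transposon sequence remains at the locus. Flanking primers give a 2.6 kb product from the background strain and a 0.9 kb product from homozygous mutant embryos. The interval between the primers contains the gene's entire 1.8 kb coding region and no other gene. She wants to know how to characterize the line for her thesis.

The right test follows from what excision leaves behind. Transposase breaks the chromosome, and repair may restore the site, retain part of the element or remove flanking DNA. A line with a restored site can still carry a tiny indel 1–2 kb away, beyond a short read and too small for a gel. Thus a phenotype with no evident lesion calls for sequencing the whole gene and several kilobases around the site against the parental chromosome.

Here, however, the product has shrunk by 2.6 − 0.9 = 1.7 kb. Only 2.6 − 1.8 = 0.8 kb of the interval is non-coding, so at least 0.9 kb, half of the coding region, is gone. That is ample to destroy an enzyme, and there is no missing lesion to hunt for.

Ordinary characterization is therefore appropriate. She should sequence the 0.9 kb product, align it to the intact gene to define both breakpoints, and cross in a wild-type transgene. If it restores viability, she can report a lethal deletion allele of this gene.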